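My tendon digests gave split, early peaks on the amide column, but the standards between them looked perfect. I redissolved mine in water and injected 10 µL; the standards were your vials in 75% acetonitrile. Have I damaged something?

No, the perfect standards in between show that the column and instrument are fine. The problem is almost certainly the water you redissolved in. Water is the strong solvent on an amide column, so a 10 µL plug carries some of the analyte ahead before it mixes with the mobile phase, giving early, split peaks.

You can rescue the samples you have by adding three volumes of acetonitrile, for example 30 µL to 10 µL of digest. Mix, spin for five to ten minutes at full speed in a microcentrifuge and transfer the supernatant to a vial. Try one at the same injection volume as the standards before doing the rest. For an even quicker check, inject just 1 µL of the aqueous digest, which should look much better.

If the fourfold dilution costs too much signal, dry the samples again, dissolve each in 10 µL of water and then add 30 µL of acetonitrile. Always add the water first, because sugars dissolve poorly straight into high organic.

If the peaks are still distorted with the solvent matched, salt from the digestion buffer is the next suspect, so inject 2 to 3 µL or desalt, and use a volatile buffer such as ammonium acetate next time. A remaining doublet at the right retention time may simply be anomers.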